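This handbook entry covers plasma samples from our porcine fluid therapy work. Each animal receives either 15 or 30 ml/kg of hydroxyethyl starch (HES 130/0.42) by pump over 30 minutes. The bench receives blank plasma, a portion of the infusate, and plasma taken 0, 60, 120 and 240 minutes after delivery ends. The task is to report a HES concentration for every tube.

1. Take samples and infusate standards through hot alkali, ethanol precipitation, acid hydrolysis and neutralization together, so that handling is comparable.
2. Measure unsubstituted glucose (U) enzymatically and total glucose (T) with o-toluidine. The enzyme alone underestimates HES once its degree of substitution (DS) exceeds the standard's.
3. Confirm that infusate U/T is near 0.58, as its label implies.
4. Check assay agreement on freshly spiked, ice-cold blank plasma, processed without delay. **Never use the 0-minute tube as a control or for rescaling.** Most of the DS increase takes place while the pump is running.
5. Report o-toluidine HES for all tubes, including the peak. It typically exceeds enzymatic HES by around 15–30% from 0 through 240 minutes, so an early gap is no reason to reject a run.
6. Record DS = 1 − U/T before converting glucose to HES. The typical range comes from limited pig data and cannot stand in for measurement.
7. Within each dose, compare infusate with 0 minutes, then 0 minutes with later times. A flat series after infusion can conceal a large earlier shift.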